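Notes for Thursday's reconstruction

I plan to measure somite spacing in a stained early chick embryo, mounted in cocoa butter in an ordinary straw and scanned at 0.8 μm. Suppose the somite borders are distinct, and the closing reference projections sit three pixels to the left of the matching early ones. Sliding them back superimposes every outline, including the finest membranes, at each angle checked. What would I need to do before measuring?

With moist embryonic tissue at this resolution, I have to think about whether the straw needs aluminised Mylar around it. Unwrapped scans can lose sharpness and signal in single-cell layers and show more membrane collapse, probably through radiant heating by the source. Software would be no help with tissue that had bent or sagged partway through.

But one sideways slide brings everything back into place. If the membranes had deformed, lining up one region would leave another out of register. What I have in this case is a small displacement of an unchanged specimen, which is exactly what drift correction is for. The borders I need are distinct, too, so I have no missing signal to recover.

That leaves no reason to wrap the straw, reset the exposure or spend another embryo on a repeat. I will keep the rigid mount, apply the reference-scan correction, reconstruct and look through the slices as I normally do. Then I will mark the somite borders and measure their spacing.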